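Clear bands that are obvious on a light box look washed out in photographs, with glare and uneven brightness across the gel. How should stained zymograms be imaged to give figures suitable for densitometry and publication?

Image the gel by transmitted light only, ideally on a flatbed scanner with a transparency unit or a gel imager with a white light tray. Glare comes from room light reflecting off the wet surface, while the washed out look usually comes from automatic exposure and stray light around the gel.

On a scanner, lay the wet gel on the glass without bubbles and capture a 16-bit TIFF at 300 to 600 dpi, with gamma at 1 and all automatic corrections off. A camera and light box also work well if you set them up as follows.

- Darken the room, let the lamp stabilise, and mask the area around the gel with black card. Add a sheet of opal acrylic if the lighting is patchy.
- Put the gel on clean glass with a thin film of water, and fix the camera squarely above it.
- Shoot RAW in manual mode at ISO 100 and about f/8. Set the shutter so that the clearest band stays below saturation, and convert to a linear TIFF.
- Photograph the empty light box without saturating it, and divide the gel image by this blank to correct uneven illumination.
- Use the red channel or an orange or red filter, since methylene blue and Coomassie absorb strongly there.

If unevenness moves with the gel when you rotate it, the cause is staining or casting, so restain with more volume and steady rocking. If the background is simply pale, destain for less time.

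In Fiji, convert to optical density, then measure each band's integrated drop below the local background. Include an enzyme dilution series on each gel, because clearing plateaus once the substrate is exhausted, and compare only bands within its linear range across at least three independent experiments.

For the figure, adjust a copy using only linear brightness and contrast changes across the whole image. Show the markers, indicate any spliced lanes, and keep the uncropped original, which many journals require.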